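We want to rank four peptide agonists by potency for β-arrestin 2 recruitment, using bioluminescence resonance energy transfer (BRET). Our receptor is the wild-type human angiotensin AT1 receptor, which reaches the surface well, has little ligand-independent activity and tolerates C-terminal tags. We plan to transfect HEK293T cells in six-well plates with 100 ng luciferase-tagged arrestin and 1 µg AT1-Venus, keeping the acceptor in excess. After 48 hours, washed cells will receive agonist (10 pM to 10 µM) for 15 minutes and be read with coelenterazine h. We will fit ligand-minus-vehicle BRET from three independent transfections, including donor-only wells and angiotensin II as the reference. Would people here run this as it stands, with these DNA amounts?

Your BRET ratio will reflect the fraction of luciferase-tagged arrestin sitting close to Venus, so the DNA amounts matter mainly through that fraction. Unrecruited donor emits light and dilutes the response, which favours keeping arrestin low and receptor plentiful. A tenfold DNA ratio does not guarantee a tenfold protein ratio, but it points the right way, and 1.1 µg is an ordinary load for a six-well plate.

Abundant Venus can also produce BRET through chance encounters. With a largely cytosolic donor, that background should be small, and the vehicle subtraction removes its resting component. Any extra bystander signal after stimulation still comes from arrestin moving to receptor-bearing membranes. Conversely, real recruitment could be hidden if arrestin were already bound or the receptor were stuck inside the cell, but low constitutive activity, good surface delivery and tolerance of the tag argue against both.

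Receptor excess deserves more thought, because a limited arrestin pool could be recruited before all receptors are occupied. That would shift curves leftwards and make partial agonists look fuller. It would matter if you wanted affinities or intrinsic efficacies, but potency properly depends on both, and you are comparing all four peptides in the same cells against angiotensin II.

High expression could also deplete peptide. As an illustration, 50,000 cells with a million receptors each in 100 µL represent just under 1 nM of sites. This could compress differences between subnanomolar agonists, but it should tend to bring them together without reversing their order, and it matters little at higher EC50 values.

As for timing, AT1 holds arrestin stably and carries it into endosomes. Because Venus is on the receptor, the pair stays together after internalisation, so a 15-minute reading should retain the signal. Your six-log concentration range should cover the likely curves, donor-only wells account for luciferase bleed-through, and independent transfections will show which potency differences are reproducible.

None of this gives me a reason to change the design. I would run it as it stands, with 100 ng of arrestin donor and 1 µg of AT1-Venus.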